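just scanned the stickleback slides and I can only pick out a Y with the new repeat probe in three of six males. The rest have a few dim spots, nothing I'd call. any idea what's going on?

My first bet is variation between preparations, though a real difference in Y repeat copy number is quite possible. If the probe was chosen for male bias in reads from only a few fish, your "Y" could also be an autosome with an array that only some fish carry. Check the slides you already have: if the three failures share a preparation or hybridization batch, or have more cytoplasm or poor DAPI morphology, suspect technique. If they share a family or population, suspect biology. Look at interphase nuclei too, since one bright spot there suggests the repeat is present.

Before repeating, confirm that all six are XY with a sexing PCR, such as Idh for threespine. Nonbreeding fish are easily mis-sexed, and other stickleback species have different sex chromosomes.

Then rerun the three dim males beside a bright male and several females, using one probe mix and a proven control probe in another colour. If the control is weak too, use fresh slides, add a brief pepsin treatment and check the denaturation temperature. If the control is good but the Y stays dim, try a stringent wash a few degrees cooler, which may recover a smaller or diverged array. Spots that also appear in a female, dim or bright, aren't evidence of a Y.

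If the same males remain negative, compare repeat abundance by qPCR against a single-copy gene. Low values would support a polymorphic array, in which case a Y-specific BAC or oligo pool would be a safer marker. Hybridize it together with your repeat on a bright male to see whether the array is really on the Y.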